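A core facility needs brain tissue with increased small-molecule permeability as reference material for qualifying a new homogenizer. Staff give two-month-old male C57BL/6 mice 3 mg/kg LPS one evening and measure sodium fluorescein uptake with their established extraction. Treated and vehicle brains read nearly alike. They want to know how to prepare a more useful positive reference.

Question 1: Why might a larger injection disappoint?

Answer: Single doses strong enough to cause leak, around 5 mg/kg, can also kill, so there may be no workable amount.

Question 2: What should staff try instead?

Answer: They should administer 2 mg/kg intraperitoneally on two successive nights, one hour into darkness, and assay 24 hours after the last injection. This tends to yield reproducible leak and rarely kills.

Question 3: Can they assume success?

Answer: No. Experience across laboratories is inconsistent, so a small first batch must demonstrate survival and uptake above matched controls.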